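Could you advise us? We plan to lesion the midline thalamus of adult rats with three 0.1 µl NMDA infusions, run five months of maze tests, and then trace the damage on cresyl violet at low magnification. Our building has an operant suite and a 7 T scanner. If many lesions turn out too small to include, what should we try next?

Before raising the dose, consider that your only measurement comes late and registers more than the cells you meant to remove. When other cells occupy a damaged area, a general stain can disguise the loss. Here glia may blur the border, and tracing can capture only half the lesion, and less after months, probably because gliosis recedes. You could discard good animals along with real failures.

Separate the two by taking T2 scans an hour after infusion. Successful lesions can already be clearly bright, while vehicle and failed infusions show little. The bright region averages about five times the final lesion, so use it only for screening. Measure final damage as the neuron-free zone on NeuN sections. Labs' results are mixed, so first compare scans and both stains in a few rats, including vehicle controls, and set your own cutoff.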